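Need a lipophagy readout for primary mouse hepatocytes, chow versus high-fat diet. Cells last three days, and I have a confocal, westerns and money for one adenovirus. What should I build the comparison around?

I'd build it around lipid accumulating in lysosomes when lysosomal acid lipase is blocked, and spend the virus on mCherry-GFP-PLIN2 as a second readout. The inhibitor assay can run early, before culture erodes the diet phenotype.

- On day 0, plate both groups on collagen-coated glass. Fatty hepatocytes are buoyant, so a standard Percoll spin can discard the cells you want.
- After attachment, give vehicle or 1 µM lalistat 2 overnight (higher doses also inhibit neutral lipases). Fix in 4% formaldehyde, permeabilize with 0.05% saponin, and stain with LAMP1 antibody and BODIPY 493/503. The increase in lipid inside lysosomes estimates flux.
- Transduce separate wells on day 0, piloting an MOI of 5 to 20, and count red-only puncta live at 24 to 48 hours. Keep expression low, because PLIN2 stabilizes droplets. Heavy lipid delivery can leave lysosomes less acidic and GFP unquenched. Diet alone may not do this, but if high-fat cells have fewer puncta, count LAMP1-enclosed droplets in your stained wells before concluding that delivery is lower.
- On day 1, blot LC3-II and p62 with and without 100 nM bafilomycin for 3 hours, to see whether general autophagy also differs.

Start with four to six mice per diet, treating each mouse as one replicate. Report flux both per cell and relative to droplet area, since high-fat cells have more substrate. Use serum-free medium during lalistat treatment to limit incoming lipoprotein lipid.

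If proving autophagy dependence matters more than live imaging, buy shAtg7 instead, provided you can borrow a control virus. Knockdown will take most of your three days.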